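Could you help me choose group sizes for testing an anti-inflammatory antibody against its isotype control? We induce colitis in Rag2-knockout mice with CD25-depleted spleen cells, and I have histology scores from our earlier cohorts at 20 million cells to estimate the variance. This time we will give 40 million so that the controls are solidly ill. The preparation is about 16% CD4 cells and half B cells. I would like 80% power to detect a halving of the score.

Your new dose contains about 6.4 million CD4 cells (40 million × 0.16), alongside 20 million B cells. With the CD25−Foxp3+ cells that depletion misses, that combination can restore regulation, leaving your controls healthy and the antibody nothing to treat. Adding mice would not fix that. Go back to 20 million, which supplies about 3 million CD4 cells, and calculate group sizes from your historical mean and variance. Evidence on the exact threshold is thin, so if you still want 40 million, compare both doses by day 28 histology before powering anything.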